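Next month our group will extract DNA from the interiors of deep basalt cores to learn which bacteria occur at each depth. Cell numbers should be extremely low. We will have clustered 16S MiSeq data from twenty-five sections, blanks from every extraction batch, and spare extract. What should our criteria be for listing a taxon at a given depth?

Base them on abundance within each section. Low-level contaminants strike reactions unpredictably, so many taxa found only in rock libraries will still be false.

Begin with one blank extract, amplified as five separate reactions. Should they share a dominant contaminant, set aside clusters under 50 reads and identify every extraction blank's five main contaminants. Let C be the largest count any of them reaches in the section being assessed.

List taxa above C as present. List those between 0.2 × C and C as likely, unless any blank contains them. Leave off the rest, knowing some true inhabitants go with them.

The multiplier is unproven across kits and for diverse sparse communities, which yours may be. Normalise each blank replicate to its top contaminant, place the cutoff where sporadic taxa start accumulating sharply, and try it on a diluted, staggered mock community. Recheck after changing lots.

If either the blanks or a section lack that reference, measure load by qPCR. Where it is low, spend your spare extract on replicate PCRs and list only reproducible taxa unexplained by controls.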